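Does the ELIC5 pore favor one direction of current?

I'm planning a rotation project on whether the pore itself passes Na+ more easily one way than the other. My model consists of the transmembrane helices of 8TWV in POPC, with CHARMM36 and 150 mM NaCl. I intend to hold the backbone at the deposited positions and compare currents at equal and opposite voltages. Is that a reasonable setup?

Yes, go ahead with it.

There is a known problem with holding full-length ELIC5 at its deposited coordinates. That model gives the right outward conductance but only about a quarter of the proper inward conductance, so it rectifies when the real channel hardly does. The remedy there is to relax the protein for about a microsecond without voltage or backbone restraints, and then restrain it to snapshots that are still open.

However, that artifact comes from the extracellular domain and vanishes when the domain is deleted. Your model contains only the transmembrane helices, so there is nothing of that kind to correct. The restraints simply preserve the pore geometry you want to study.

Here is how I would run it.

1. Embed the helices in POPC, add water and salt, and equilibrate the surroundings with the backbone held to the deposited positions at 5 kcal/mol/Å². Confirm that water fills the pore.

2. Keep those restraints and run three 150 ns replicates at each of 0, ±100 and ±250 mV. That makes 15 runs, or 2.25 µs in all.

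3. Count complete ion crossings, keeping track of charge and direction. Divide the net charge transferred by the elapsed time to get the current. At 0 mV, it should average to zero within noise.

4. Calculate G = I/V at each nonzero voltage. Divide outward by inward conductance at each voltage magnitude, and use the spread between replicates to judge whether the ratio differs from one.

5. Describe the results as properties of the isolated pore. Removing the extracellular domain inflates conductance, so your absolute values are not estimates of what a patch pipette would record from the whole channel.

Your question concerns the symmetry of that pore, and this design answers it. Keep the deposited coordinates as your reference and start the voltage runs.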